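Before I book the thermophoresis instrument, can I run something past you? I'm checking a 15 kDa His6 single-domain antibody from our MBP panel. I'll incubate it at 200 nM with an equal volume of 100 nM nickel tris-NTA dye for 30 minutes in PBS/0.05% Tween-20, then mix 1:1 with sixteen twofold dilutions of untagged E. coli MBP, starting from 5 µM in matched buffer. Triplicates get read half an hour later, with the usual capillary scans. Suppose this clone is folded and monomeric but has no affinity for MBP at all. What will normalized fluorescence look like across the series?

Tris-NTA labelling depends on an accessible His tag that holds the dye throughout the titration, and on a titrant that does not compete for it. After both mixing steps you will have 50 nM antibody and 25 nM dye, with MBP running from 2.5 µM down to about 76 pM, assuming 5 µM is the concentration before mixing. With the usual low-nanomolar affinity for His6, most of the dye should be bound, and your antibody's small size is no obstacle.

The main way to get a false curve would be for MBP to take up or displace the dye, which is a real concern with His-tagged titrants. Yours is untagged, and its few scattered histidines are a poor substitute for a His6 tag, even at a fiftyfold excess over antibody. MBP also has no metal-binding role that would strip the nickel. Carried-over EDTA or imidazole could interfere, but matched PBS/Tween removes that concern.

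The other possibility is a nonspecific change in the solution or at the capillary wall as MBP increases. Your highest concentration is only about 0.1 mg/mL of a very soluble protein, far too little to alter viscosity appreciably, and it has no fluorescence at the dye's visible wavelengths. With a folded, monomeric antibody and 0.05% Tween-20, substantial sticking or aggregation is unlikely, and your capillary scans and traces should reveal either.

You should see flat normalized fluorescence across all sixteen points. Each capillary will still show the usual temperature jump and thermophoretic change when heated, but the size of that response will be the same throughout, with scatter of roughly a few parts per thousand. Initial fluorescence should also be constant, and there will be no binding transition or meaningful Kd to fit. You can book the instrument with the plan as it is.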